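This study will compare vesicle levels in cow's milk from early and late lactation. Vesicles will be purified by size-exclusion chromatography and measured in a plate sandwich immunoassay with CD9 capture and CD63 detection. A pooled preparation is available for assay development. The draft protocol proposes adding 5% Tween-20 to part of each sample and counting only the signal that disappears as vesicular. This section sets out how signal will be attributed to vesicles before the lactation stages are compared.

The proposed subtraction assumes that Tween-20 abolishes a two-marker signal, yet any object displaying both markers can register. With purified plasma vesicles, Tween-20 can increase the reading, which would make genuine signal appear nonspecific. That evidence is limited to one standard in a CD81/CD63 digital bead assay, so for milk it is a risk to be tested, and sonication as an alternative needs testing too.

1. Portions of the pool will be left untreated, given 1%, 5% or 15% Tween-20, or sonicated with cooling for 5 or 20 minutes.
2. Equal inputs will be measured in replicate, with detergent matched across samples, blanks and calibrators.
3. Conditions reading near their blank will undergo separate CD9 and CD63 assays to confirm that both antigens survive.
4. If none qualifies, altered sonication settings or a stronger detergent will be tried first, under the same criteria.

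Signal that persists or rises after blank correction will disqualify the treatment without being classed as nonspecific. Tween-20 will be retained only if it clears the sandwich signal while leaving each antigen detectable. Otherwise, we will use an alternative that passes both tests.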